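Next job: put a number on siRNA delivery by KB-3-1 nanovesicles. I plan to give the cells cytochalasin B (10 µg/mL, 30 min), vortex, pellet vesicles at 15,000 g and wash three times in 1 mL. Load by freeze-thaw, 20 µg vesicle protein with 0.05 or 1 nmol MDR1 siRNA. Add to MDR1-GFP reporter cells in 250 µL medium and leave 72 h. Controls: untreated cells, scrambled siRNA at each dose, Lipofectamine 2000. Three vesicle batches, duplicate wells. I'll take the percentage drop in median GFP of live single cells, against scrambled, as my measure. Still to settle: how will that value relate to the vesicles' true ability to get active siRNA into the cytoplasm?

Reporter knockdown works for lipid transfection because the carrier leaves RNA interference intact and reaches most cells, so I need to ask whether these vesicles do too.

Could residual cytochalasin B hide delivery? I start at about 20 µM, and three washes leaving roughly 50 µL each dilute it several thousandfold. Membranes will retain some, but I would need something approaching micromolar levels to disturb actin appreciably. Its action is reversible and it doesn't target RISC. Nor is vesicle RNA likely to saturate RISC, and the scrambled control covers general effects on GFP.

Could free siRNA inflate the result? My doses are 200 nM and 4 µM, but ordinary naked duplexes silence poorly even there. Poor loading, degradation and endosomal trapping would all be real delivery failures, which I want counted.

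My median could miss delivery confined to a small minority of cells, though the histograms would reveal that.

I therefore expect the drop to be a fair measure of functional cytoplasmic delivery, although it saturates and isn't proportional to molecules delivered. If Lipofectamine silences well and the vesicles give little or nothing, I will conclude that they deliver little active siRNA, rather than that successful delivery was masked.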